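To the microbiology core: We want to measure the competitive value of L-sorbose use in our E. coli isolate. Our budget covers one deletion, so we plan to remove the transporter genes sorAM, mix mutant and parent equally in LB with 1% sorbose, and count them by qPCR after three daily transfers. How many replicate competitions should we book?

Replication depends on the expected difference, and yours comes from closing one entrance and then scoring only growth. Whenever something else can do a missing part's job, the outcome survives and the part seems unimportant. Human cells deprived of the supposedly essential chaperone COSMC can still stain faintly for the sugar structure that depends on it, probably because a related chaperone fills in.

Your possible substitutes are the other phosphotransferase sugar transporters. If they feed the intact sorbose enzymes, more replicates will just give you a more precise underestimate.

E. coli lacking sorAM can indeed grow on 1% sorbose, probably by that route. Spend your deletion on the reductase gene sorE, removed in frame, which abolishes this growth. The evidence is from one strain, so first follow washed cells on sorbose alone for 72 hours, beside parent and no-carbon controls. Sorbose can also inhibit a sorE mutant, so measure that separately in broth with and without sugar. Then set your replicate number from a pilot competition in both media.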